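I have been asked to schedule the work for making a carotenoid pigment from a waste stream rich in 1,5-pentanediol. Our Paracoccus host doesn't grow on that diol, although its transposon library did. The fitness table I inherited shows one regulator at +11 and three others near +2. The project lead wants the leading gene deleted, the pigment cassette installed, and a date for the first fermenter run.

These scores come from mutants competing in one flask, each with one gene disrupted. Against a stalled background, barely growing is enough to win by a mile. So +11 doesn't promise me a usable host, and my fermenter date depends on having one. A second repressor could be holding back other steps.

I'll first screen the library on butanediol, hexanediol and a succinate control, making sure I include good and poor substrates. Any regulator above 1 with t above 4 on pentanediol stays in contention. I want one that rises strongly on another diol, stays flat on succinate, and adjoins negatively scoring genes for complementary reactions.

Round one will contain three in-frame deletion strains: leader, partner and both. Even two useless singles wouldn't rule out the double.

The cassette waits until replicated curves on each diol show lag, rate and final density beside the parent's. I'll also measure which diols disappear from the actual waste. This pairing strategy has little precedent and needs a native pathway, so those tests decide the booking. If a single does equally well, I'll use it.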